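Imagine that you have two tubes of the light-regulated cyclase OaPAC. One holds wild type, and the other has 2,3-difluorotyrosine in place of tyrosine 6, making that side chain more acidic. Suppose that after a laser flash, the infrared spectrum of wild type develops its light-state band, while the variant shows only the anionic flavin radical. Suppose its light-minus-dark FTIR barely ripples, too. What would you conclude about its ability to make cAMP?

Many of you will say that it can't make any. Yet put this very variant under continuous blue light in vitro, and its catalytic efficiency is close to that of wild type.

Think about what you measured. The flash experiment tells you what most molecules do just after excitation, so it can overlook a rare state that lasts a long time. The FTIR is a subtraction, so it cannot show anything the two samples share. Either blind spot might be responsible here, or the sample conditions might be. We don't yet know.

To learn whether an enzyme works, give it substrate. Run both tubes and a blank, in darkness and steady light, across a range of ATP concentrations. Write down the dark rates, and give kcat and KM individually, since a lower KM can conceal a roughly halved turnover. Look at the flavin absorption as well. A tiny red shift is a reason to suspect activity, although it is far from a proven test.

So when you meet these spectra, withhold the word "inactive" and set up the assay.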